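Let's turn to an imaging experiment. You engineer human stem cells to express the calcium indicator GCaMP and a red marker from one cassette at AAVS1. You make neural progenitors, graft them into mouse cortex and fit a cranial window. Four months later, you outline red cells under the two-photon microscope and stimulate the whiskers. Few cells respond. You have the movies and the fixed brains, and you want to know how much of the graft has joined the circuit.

Each trace in those movies exists because a cell was still expressing the cassette on imaging day. Now, progenitors can turn transgenes off as they become neurons, and AAVS1 offers no guarantee against that. If the most mature neurons go dark, you have filmed the stragglers, and the graft looks less connected than it is. We have only scant evidence about how large this effect gets, so you must check.

Take those brains and stain for human nuclei, NeuN and DCX. Pick your human neurons before viewing the reporter. Then ask what fraction have enough native signal to have been outlined in the living mouse, and whether mature cells fall short more often.

Call that visible fraction f, and call the responding share of visible neurons v. Overall responsiveness could be anywhere from f × v to f × v + 1 − f, even before sampling error. Suppose f is 0.4 and v is 0.1. Your answer spans 4% to 64%.

Might the dark neurons be unresponsive too? Certainly. To find out, patch them in another cohort and confirm that they are human. Until then, your claim covers reporter-positive cells alone.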